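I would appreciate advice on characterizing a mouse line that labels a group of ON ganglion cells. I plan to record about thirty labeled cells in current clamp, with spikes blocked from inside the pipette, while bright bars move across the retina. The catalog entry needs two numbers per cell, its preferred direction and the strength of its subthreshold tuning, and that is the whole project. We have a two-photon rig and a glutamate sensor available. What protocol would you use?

Most people would patch each cell, sweep bars in several directions and compare the peak responses, and that is the right approach here.

Postsynaptic recording falls short when you use it to infer where tuning comes from. In simulated ganglion cells, differences in input size or surround produce selectivity without a distinctive feature in the bar-noise voltage map, so questions of mechanism call for mapping individual inputs. Your catalog asks only which direction the cell prefers and how strongly. Its response to motion gives you both, whichever mechanism is responsible.

1. Mark the orientation of each retina and note which eye it came from, so that screen directions can be converted to anatomical ones.
2. Establish the recording, wait for spikes to disappear and the resting potential to settle, and center the stimulus on the receptive field.
3. Move a bright bar in eight directions, 45° apart, along paths that cross the whole field. Keep speed, size, contrast and background the same for every cell.
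4. Present each direction about five times in shuffled order, letting the voltage return to baseline between sweeps. Discard sweeps with unstable recording conditions, using criteria fixed beforehand.
5. Average the repeats, subtract the prestimulus baseline, and take the peak ON depolarization as R for each direction.
6. For stimulus directions φ, calculate the preferred direction as atan2(ΣR sin φ, ΣR cos φ).
7. Calculate tuning strength as ΣR(θ)cos(θ)/ΣR(θ), where θ is the angle from that preferred direction.
8. Resample the repeats to estimate uncertainty. Shuffle direction labels, recomputing both quantities each time, to see how much tuning noise alone would produce. Assign a preferred direction only to cells that exceed that level.
9. Summarize directions with circular statistics, and account for animal when summarizing strength.

Report both numbers with the stimulus conditions. Go ahead with the patch recordings, and leave glutamate imaging out of this project.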